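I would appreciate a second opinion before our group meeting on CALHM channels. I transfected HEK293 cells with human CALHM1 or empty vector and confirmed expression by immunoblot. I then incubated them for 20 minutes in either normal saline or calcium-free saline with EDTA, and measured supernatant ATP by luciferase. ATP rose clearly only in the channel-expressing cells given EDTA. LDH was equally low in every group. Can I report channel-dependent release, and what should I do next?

Data like these arise when channels at the plasma membrane are held shut by extracellular calcium and open once it is withdrawn, letting ATP escape within minutes.

That test can mislead with CALHM6, which gives no detectable response to brief chelation, probably because it is mostly intracellular. In macrophages, it calls for about three hours with poly(I:C), LPS and the ATP breakdown inhibitor ARL 67156 in normal medium. Your construct is CALHM1, however, and calcium removal is an appropriate trigger for it. Your interpretation stands.

Convert the luminescence to concentrations using standards made in each saline, because EDTA can bind the magnesium that luciferase needs. Then calculate (EDTA − normal saline) for the CALHM1 cells and subtract the same difference for empty vector. Repeat the experiment with independent transfections at matched cell densities, keeping your 20-minute exposure.

Show the LDH values beside the ATP values, since they argue against leakage from damaged cells. You can describe the result as CALHM1-dependent ATP release evoked by the removal of extracellular divalent cations.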